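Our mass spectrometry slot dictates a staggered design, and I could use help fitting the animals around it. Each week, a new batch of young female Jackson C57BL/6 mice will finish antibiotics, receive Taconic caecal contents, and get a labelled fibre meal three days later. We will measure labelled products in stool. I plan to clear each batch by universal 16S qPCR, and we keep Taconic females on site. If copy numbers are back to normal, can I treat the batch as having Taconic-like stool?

A universal qPCR counts bacterial gene copies regardless of which colony they came from. In these mice, load returns within a day of gavage, and about four days after antibiotics end even if nothing is transferred. Your batches could all pass without being ready.

Composition moves more slowly. Stool needs about a week to become Taconic-like after either caecal or faecal gavage, so your meal would reach an incomplete community. Recipients sharing a cage with a donor have donor-like stool after one day.

Why is that so much quicker? Probably because the mice keep eating fresh donor droppings, with nothing lost in preparation, though some of the early resemblance could be donor material just passing through. The choice of method doesn't depend on proving the explanation, because the difference in stool timing holds either way.

Here is the plan.

1. Supply drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days, then plain water for one.
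2. Move each recipient into a fresh cage with an untreated, age-matched Taconic female. Autoclave the bedding, food and water.
3. Keep the pair together through the meal and sampling, and take pellets directly from the recipient so that you know whose they are.
4. Before the weekly series, follow a few such pairs for four weeks, including a sample on day three.
5. Sequence the 16S genes in that stool, and compare donor-specific and native variants with those in untreated Jackson and Taconic mice. Judge the transfer on this comparison.

If the feeding procedure rules out a cage mate, start each batch earlier. Gavage on two consecutive days, wait at least a week and verify composition before the meal. With the three-day gap you describe, use live donors in the cage.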